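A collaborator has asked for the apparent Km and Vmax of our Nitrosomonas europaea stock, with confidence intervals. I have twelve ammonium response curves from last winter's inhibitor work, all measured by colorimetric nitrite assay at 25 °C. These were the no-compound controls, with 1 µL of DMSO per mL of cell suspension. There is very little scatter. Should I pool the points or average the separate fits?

Average separate fits across independent cultures, but collect solvent-free curves first. Your controls contain 0.1% DMSO, enough to take roughly 10% to a third off both constants with no sign of trouble in growth. N. europaea appears less sensitive than Nitrosospira multiformis, yet even a modest shift could leave your narrow interval centered on the wrong value. Labs disagree about the effect, so test your own stock.

1. Wash about four independently grown cultures, and give half of each plain medium and half 0.1% DMSO.

2. Measure the paired curves up to the plateau at 25 °C and identical pH.

3. Calculate each culture's DMSO-to-plain ratio for Km and for Vmax. Looking only at Vmax/Km would miss a proportional drop.

4. Form 95% intervals from the log ratios as mean ± t × SD/√n, then exponentiate. Last winter's curves qualify only if both intervals fall inside your collaborator's tolerance.

Send the solvent-free means and intervals, say whether Km refers to total ammonium or free ammonia, and give any solvent bias separately.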